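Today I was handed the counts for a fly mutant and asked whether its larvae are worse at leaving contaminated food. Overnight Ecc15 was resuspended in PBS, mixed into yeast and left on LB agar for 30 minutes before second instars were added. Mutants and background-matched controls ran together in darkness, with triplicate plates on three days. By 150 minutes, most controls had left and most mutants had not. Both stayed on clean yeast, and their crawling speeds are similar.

Whenever larvae stay on Ecc15, I ask whether they had anything to avoid. That doubt arises when overnight cells sit in yeast on plain agar or agarose, where they apparently lack the fresh nutrients needed to produce an aversive cue. These patches had half an hour on LB, and the controls left them. The stimulus was there, so I can do the ordinary genotype comparison with the counts I have.

For each plate and time, I will divide the number of larvae off the food by the total. I will plot the time courses, average the triplicates within each day, and calculate the mutant-minus-control difference at 150 minutes for each day. Then I will report the mean difference with its confidence interval. Larvae sharing a dish will not count as independent replicates.

The clean yeast plates argue against a difference in general wandering, and the similar speeds argue against a gross motor defect. I read this as reduced escape from Ecc15 in the mutant under these conditions. The counts do not tell me which sensory step is affected.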